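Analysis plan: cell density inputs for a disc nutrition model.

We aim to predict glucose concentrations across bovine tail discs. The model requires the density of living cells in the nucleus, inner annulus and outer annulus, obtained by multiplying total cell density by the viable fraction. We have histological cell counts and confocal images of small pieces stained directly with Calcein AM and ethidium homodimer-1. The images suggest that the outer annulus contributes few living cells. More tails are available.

A green-to-red count measures survival only where both dyes reach their cells. In dense outer annulus, calcein can fail while ethidium works, reducing a true viability near 90% to an apparent few percent. That input would understate glucose consumption and overstate the supply reaching the nucleus.

Modeling will therefore wait until freshly dissected tissue reads above roughly 85% in each region. Killed tissue must read near zero, although passing that check says nothing about missed live cells.

We will repeat the measurement on 3–5 mm pieces pretreated with Collagenase P (1 mg/mL, 1 hour, 37°C). Staining will use 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 in serum-free DMEM (1 hour, 37°C, dark). Pieces will be washed twice and imaged at once, using settings established on both controls. The viable fraction will be green/(green + red) across at least three fields clear of cutting damage.

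Support for this preparation comes from a single laboratory. To check for inflated fractions, we will test whether digestion reduces red counts in killed tissue.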